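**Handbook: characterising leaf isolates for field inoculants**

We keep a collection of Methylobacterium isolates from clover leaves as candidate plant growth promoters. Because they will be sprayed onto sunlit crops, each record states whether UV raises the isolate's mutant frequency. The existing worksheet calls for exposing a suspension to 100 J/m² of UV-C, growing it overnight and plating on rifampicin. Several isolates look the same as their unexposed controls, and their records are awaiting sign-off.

Signing these off as nonmutable could mislabel strong responders. A heavy exposure can kill would-be mutants, and overnight growth hides the loss. Enter "inconclusive; lower doses not tested", then retest.

1. Divide independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m². The low doses matter most, because sensitive isolates may respond only there.
2. Match medium, density and liquid depth, since shielding alters the delivered dose.
3. Plate for survival immediately, before regrowth masks the killing.
4. Regrow overnight in darkness to prevent light-driven repair, then divide resistant by viable cells per millilitre to obtain mutant frequency.
5. Divide each dose's median frequency by the unexposed median. Use rank-based tests corrected for multiple comparisons, because frequencies are skewed.
6. Include controls with and without the error-prone polymerase Pol V throughout, since modest induction can occur without it.
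7. Go lower if 2 J/m² responds best or kills heavily. If no dose kills, check the lamp and shielding.

Report induction with dose and survival. Write "not detected" only when low doses with good survival are also negative. This range rests on limited Pseudomonas evidence, so adjust it using your own survival counts.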